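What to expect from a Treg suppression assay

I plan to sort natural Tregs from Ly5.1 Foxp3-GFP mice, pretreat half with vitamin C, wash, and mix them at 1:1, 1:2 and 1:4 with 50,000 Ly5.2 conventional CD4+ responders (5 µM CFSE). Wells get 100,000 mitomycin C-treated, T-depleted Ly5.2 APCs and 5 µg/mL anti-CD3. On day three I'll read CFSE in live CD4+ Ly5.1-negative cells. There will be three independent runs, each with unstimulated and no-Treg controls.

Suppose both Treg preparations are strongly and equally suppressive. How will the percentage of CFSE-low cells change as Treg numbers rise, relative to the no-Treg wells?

GFP and CFSE share a detection channel, so Foxp3-GFP Tregs could resemble responders that have divided and diluted their dye. To inflate proliferation, though, they would have to enter your responder gate. They are Ly5.1-positive and you are analysing only Ly5.1-negative cells, so they are excluded before CFSE is scored.

The percentage of CFSE-low cells will therefore fall as Treg numbers rise. It will be highest without Tregs, where most responders should have divided, lower at one Treg per four responders, lower again at 1:2, and lowest at 1:1, possibly approaching the unstimulated baseline. The vitamin C-treated and untreated Tregs will give overlapping curves, within run-to-run variation.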